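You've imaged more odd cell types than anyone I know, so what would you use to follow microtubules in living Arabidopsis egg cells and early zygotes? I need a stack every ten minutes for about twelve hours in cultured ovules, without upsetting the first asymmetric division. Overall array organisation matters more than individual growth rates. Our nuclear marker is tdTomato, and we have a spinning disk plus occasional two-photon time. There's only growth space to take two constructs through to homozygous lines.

My choice would be EC1 promoter-driven Clover-TUA6, which Minako Ueda's group used to follow zygote microtubules. Ask for seed first, as that could save a slot.

- Make the second construct EC1-driven Clover-TUB6, also tagged at the N terminus. I'd avoid MAP4-MBD because it can bundle microtubules.
- Screen about ten T1 plants per construct on the spinning disk, keeping the dimmest with clear arrays.
- Use two-photon for the long runs, since it copes better with the overlying tissue. Start near 950 nm with 1 micron steps, going longer if tdTomato is weak.
- Culture ovules in Nitsch medium with 5% trehalose.

Before committing to lines, compare division timing and asymmetry with unimaged, nuclear-marker-only ovules. Twelve hours won't usually span fertilisation to division, so stagger your starting stages.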